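What if my zero isn't zero? I've been reading about splicing reporters, where a supposedly neutral stretch of sequence can hide a motif that represses a splice site. Real repressors measured against it seem to do nothing.

Then there is a conditional Atf4 mouse whose inserted DNA wrecks the gene before anyone triggers its deletion. Controls and knockouts both lack the protein, so they look alike. In each case the control has already done the treatment's work.

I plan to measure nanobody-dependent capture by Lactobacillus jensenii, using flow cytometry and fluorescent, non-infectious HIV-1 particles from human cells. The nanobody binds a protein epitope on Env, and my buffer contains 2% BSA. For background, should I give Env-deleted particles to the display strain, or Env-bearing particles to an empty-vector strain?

The first option trusts an altered reagent to be inert, and any activity it gains will come off my answer. The Env-deleted particle would be my neutral insert, or my untriggered mouse, and I might write off a good binder.

On L. rhamnosus, these particles can be stickier than Env-bearing ones, probably because producer-cell glycoproteins attach to bacterial lectins. Including 50 mM methyl-α-D-mannopyranoside cuts that background about four- to sixfold without costing capture. I can only suspect the same of my species.

I'll take the empty-vector baseline. First I'll try both particles on both strains, with and without sugar, and keep the sugar if Env-deleted binding drops while capture stays put. Whichever buffer I choose, both strains will get it.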